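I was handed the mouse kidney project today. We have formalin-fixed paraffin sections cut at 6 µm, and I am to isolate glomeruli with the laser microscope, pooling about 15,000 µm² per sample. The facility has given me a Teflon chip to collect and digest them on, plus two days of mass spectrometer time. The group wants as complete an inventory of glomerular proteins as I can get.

My instinct is to use 2 µL of 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM), keeping things small and stopping protein from sticking. But that reasoning belongs to plastic tubes. A drop hanging from Teflon touches little surface, so there is probably little protein to rescue. In this format, identifications tend to peak at zero DDM and slide as it goes in. Detergent also weakens surface tension, though adding it after heating is no remedy, as that costs identifications too.

So I will leave it out. I will also dilute the TEAB to 25 mM, which should give better coverage. And with exposed drops losing around 0.13 µL a minute, 2 µL would dry in roughly a quarter of an hour.

Each sample therefore gets 13 µL of plain buffer, or 15 µL if I cut straight into it, with collection capped at 40 minutes. I will turn the chip over onto a prechilled 96-well plate so that trapped vapour protects the drops. Decrosslinking takes 40 minutes on a 90 °C block with its lid off, followed by five minutes of cooling. I should find the drops still hanging, only about 1 µL smaller.

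Next I will add 2.5 µL of 10 ng/µL trypsin/Lys-C, since 5 ng/µL is for five cells or fewer, and hang the drops at 37 °C for an hour. Only then will I acidify with 1 µL of 10% formic acid and spin into conditioned C18 tips for one minute at 800 × g. Nothing has been alkylated, so I must untick that fixed cysteine modification in the search.

I cannot assume this transfers to kidney, because the evidence is narrow and labs disagree. First I will run five matched samples each at zero, 0.02% and 0.1% DDM, with reagent and empty-membrane blanks. I will search each condition alone and choose on identifications, coefficients of variation and missed cleavages.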